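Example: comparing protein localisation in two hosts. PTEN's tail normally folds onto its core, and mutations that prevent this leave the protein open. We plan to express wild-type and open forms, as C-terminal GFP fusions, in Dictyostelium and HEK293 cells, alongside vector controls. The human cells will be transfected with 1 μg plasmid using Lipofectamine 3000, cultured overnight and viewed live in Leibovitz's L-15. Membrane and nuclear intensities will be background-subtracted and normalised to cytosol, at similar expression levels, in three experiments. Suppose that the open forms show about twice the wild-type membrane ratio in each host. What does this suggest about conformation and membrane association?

The comparison is between open and wild-type PTEN within each host, so the question is whether anything besides conformation affects the two unequally. Both carry GFP, but a shared tag need not cancel perfectly. It adjoins the regulatory tail and masks the terminal PDZ-binding motif, and its bulk may slow nuclear entry. If it loosened tail closure, however, it would make the wild type more open and narrow the difference. Loss of PDZ binding applies to both forms, while the main lipid-binding surfaces lie in the N-terminal region and core. To create the result, GFP would have to favour membrane binding specifically in the mutants, and do so similarly in an amoeba and a human cell with very different binding partners. That is unlikely, although absolute distributions, especially nuclear ones, may differ from those of untagged PTEN.

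Abundance and the cytosolic reference could also differ. Open PTEN tends to be less stable and may enter the nucleus more readily, lowering its cytosolic signal. Matching expression deals with most of this, and unsaturated membrane binding falls in proportion to cytosolic concentration, so nuclear uptake alone would not double the ratio. Cell shape and optical blur differ between hosts, but each mutant is compared with wild type in the same host. Cytosolic light in the membrane measurement would tend to compress that contrast.

The result therefore suggests that tail closure restrains membrane association, and that opening exposes the core's membrane-binding surfaces. Its appearance in both hosts points to a property of PTEN acting on conserved membrane features, such as anionic lipids, with no need for a mammal-specific partner. The twofold value describes the fusions' membrane-to-cytosol signal and is not a measure of binding affinity.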